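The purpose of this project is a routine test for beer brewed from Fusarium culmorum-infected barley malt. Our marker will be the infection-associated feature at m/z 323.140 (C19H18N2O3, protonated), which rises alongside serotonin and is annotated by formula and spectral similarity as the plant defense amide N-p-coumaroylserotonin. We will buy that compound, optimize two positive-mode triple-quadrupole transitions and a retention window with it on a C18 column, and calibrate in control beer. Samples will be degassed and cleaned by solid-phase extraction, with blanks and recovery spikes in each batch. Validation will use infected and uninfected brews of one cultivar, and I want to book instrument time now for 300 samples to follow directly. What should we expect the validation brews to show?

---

The formula fits, since protonated C19H18N2O3 comes to 323.139, about three parts per million from the feature. But every isomer fits equally well. The hydroxyl could sit elsewhere on the coumaroyl ring, the double bond could be cis, or a cinnamoyl group could be joined to a doubly oxygenated tryptamine in a related arrangement. Such compounds can share indole or acyl fragments and score as similar spectra. Rising alongside serotonin adds little, because infection turns up tryptophan and phenylpropanoid metabolism broadly.

That matters because the whole method will be tuned to the purchased compound. Its likely transitions are 323 to 147, the coumaroyl ion, and 323 to 160 or 177 from serotonin. Moving one oxygen between the halves shifts those fragments by 16 mass units, against a quadrupole window under one unit wide. Even an isomer with identical fragments could elute a minute away and miss a half-minute retention window. The signal would then be lost entirely, while calibration and recovery spikes looked excellent, because they contain only the standard.

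Losses in processing seem smaller. With 100 to 200 grams of malt per liter, even 10% carryover of one milligram per kilogram would give 10 to 20 micrograms per liter, comfortably above typical triple-quadrupole limits. Ion suppression or incomplete extraction might cost a factor of two, and beer calibration and spikes cover both. Using one cultivar limits generality but would not erase a difference within that cultivar.

I therefore would not count on the validation separating the brews. There is a substantial risk, too large to stake 300 samples on, that infected and uninfected beers both show little or no target peak despite perfect quality controls. When the standard arrives, run it beside and spiked into an infected sample on the original high-resolution method, checking for a single coeluting peak and matching fragments. Book the long run only once that identity holds and the brews separate.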